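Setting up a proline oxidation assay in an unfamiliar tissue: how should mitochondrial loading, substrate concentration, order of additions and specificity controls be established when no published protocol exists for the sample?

Start from liver conditions, with liver mitochondria alongside as a positive control. Test 0.1 to 1 mg protein/ml in an oxygen electrode, choosing a loading where rate scales with protein and oxygen lasts the run. Then titrate proline from 0.5 to 20 mM with ADP present and use the lowest saturating concentration.

Add mitochondria, 0.5 mM malate and 1 to 2 mM ADP, and let endogenous respiration settle. Follow with proline, then L-tetrahydrofuroic acid (THFA) titrated to 2, 5 and 10 mM to inhibit proline dehydrogenase, succinate to confirm respiration survives, and antimycin A for background. The related inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid can work in mouse liver mitochondria yet fail in kidney, so check any resistance to it with THFA before ruling out the enzyme.

Run vehicle and no-proline controls, check membrane integrity with cytochrome c, and confirm that the inhibitor spares glutamate respiration. If proline gives nothing in well-coupled mitochondria, blot for the enzyme before optimising further.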